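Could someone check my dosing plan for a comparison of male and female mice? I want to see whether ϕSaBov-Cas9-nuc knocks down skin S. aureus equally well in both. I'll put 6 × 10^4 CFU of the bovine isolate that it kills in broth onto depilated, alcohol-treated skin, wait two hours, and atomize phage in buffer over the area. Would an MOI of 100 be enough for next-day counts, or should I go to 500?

**Best answer:** Even 500 won't give you a detectable knockdown from atomized buffer, so you would have no effect to compare between sexes. That dose does bring counts down when it is blended into hydrogel and applied by swab.

Use 3 × 10^7 particles per site in Dynarex hydrogel. Within each sex, include animals that receive non-targeting phage in the same gel, and calculate the knockdown against them at 24 hours. Check that the surface stays moist for as long as your phage takes to kill in culture. If it doesn't, a thicker layer or a non-absorbent dressing is worth trying, although their value has yet to be shown.

Is the gel sure to work? Not everywhere. It does reduce counts with this phage and a bovine isolate on mouse skin prepared like yours and treated within hours. That is no promise of complete clearance, and other gels or long-established colonization remain uncertain. Your setup fits the conditions where it works, so go with an MOI of 500 in swabbed hydrogel.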